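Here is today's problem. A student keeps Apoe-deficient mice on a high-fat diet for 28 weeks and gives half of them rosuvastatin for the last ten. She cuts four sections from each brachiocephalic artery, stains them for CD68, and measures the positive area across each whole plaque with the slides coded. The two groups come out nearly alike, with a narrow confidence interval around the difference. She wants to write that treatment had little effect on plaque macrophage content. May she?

Whenever a statin seems to leave macrophages untouched, ask which antibody was used. Had it been Mac-2, we would have to stop here. Mac-2 is galectin-3, and only some plaque macrophages carry it. Their share shrinks as lesions advance and grows with statins or cholesterol withdrawal, so a treated plaque can lose macrophages and still stain as much as a control. We would then need a broader marker for the total, with the Mac-2-positive fraction reported separately.

But she stained for CD68, which is that broader marker. Her measurement includes macrophages whether or not they carry galectin-3, so she has nothing to correct.

She should go ahead in the ordinary way. She averages the four sections to get one value per mouse, compares the groups, and reports the difference in CD68-positive area with its confidence interval. Provided that interval excludes any change large enough to matter, her sentence stands. In this artery, on this regimen, treatment had little effect on macrophage content as measured by CD68.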